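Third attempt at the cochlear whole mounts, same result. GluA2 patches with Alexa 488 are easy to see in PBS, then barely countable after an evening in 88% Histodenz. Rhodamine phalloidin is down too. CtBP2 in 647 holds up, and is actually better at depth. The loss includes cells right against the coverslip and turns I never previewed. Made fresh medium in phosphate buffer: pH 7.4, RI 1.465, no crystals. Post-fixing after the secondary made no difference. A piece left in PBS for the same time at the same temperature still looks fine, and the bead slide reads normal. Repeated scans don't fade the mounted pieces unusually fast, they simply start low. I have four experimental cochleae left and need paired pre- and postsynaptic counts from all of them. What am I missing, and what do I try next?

The likeliest culprit is the Histodenz itself. It is iohexol, which dims xanthene dyes such as Alexa 488 and rhodamine, increasingly so with concentration. Alexa 647 is a cyanine, which fits CtBP2 holding up. Loss at the coverslip and in unviewed turns, despite postfixation, argues against optics, bleaching and antibody loss, so adding antifade is unlikely to help.

Test this on a piece you have already mounted. Image it, wash in several changes of PBS over a few hours, and image the same region with identical settings, checking again next morning if necessary. Recovery supports reversible quenching and means your earlier samples are usable. No recovery suggests lasting dye damage or label loss. Judge by GluA2, since phalloidin can dissociate independently.

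Either way, I would drop Histodenz and avoid related contrast agents such as iodixanol. Dissected organ of Corti is thin enough for synapse counting without clearing. Keep your staining, pass through 25% and 50% glycerol for 20 minutes each, and mount in 80 to 90% glycerol buffered to about pH 8, with 0.5% n-propyl gallate. Its index is around 1.45 to 1.46, so you should retain most of the CtBP2 improvement at depth. Place the hair cells towards a #1.5 coverslip, with a thin spacer.

If your preparation really needs clearing, use less iohexol and make up the index with other solutes. OPTIClear reaches 1.47 to 1.48 with 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine (all w/v), adjusted to pH 7 to 8 with HCl. It still dims Alexa 488 somewhat, so check that faint patches survive, image promptly and store in PBS. Alternatively, give GluA2 the 647 channel and test the usually stronger CtBP2 with a non-xanthene dye such as Cy3 on spare tissue, omitting rhodamine phalloidin. Your safest fallback is imaging both markers in PBS with a high NA water objective.

Hold the four experimental cochleae until a spare piece gives matching GluA2 counts in PBS and after a night in the new medium. Then process all four identically, using 0.2 to 0.3 µm steps and checking channel registration. Collect PBS stacks of your counting regions before mounting as insurance, because dim GluA2 patches would masquerade as orphan ribbons.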